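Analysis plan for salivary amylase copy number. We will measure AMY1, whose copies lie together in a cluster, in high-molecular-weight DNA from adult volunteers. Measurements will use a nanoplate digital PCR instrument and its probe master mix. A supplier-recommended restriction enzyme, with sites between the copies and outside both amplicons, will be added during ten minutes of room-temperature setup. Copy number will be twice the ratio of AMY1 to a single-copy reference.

Joined copies occupy one partition and count once. In QX200 EvaGreen Supermix, HindIII-HF and BamHI-HF barely cut during bench setup, whereas ScaI-HF cuts. If an ingredient shared with our mix is responsible, our digest could fail too.

We will therefore incubate 140 ng of DNA in 22 µL of our 1× mix at the planned dose, time and temperature, then run it on agarose beside untreated DNA and a digest in the enzyme's buffer. A smear matching that digest clears the protocol. Otherwise, we will change enzymes and retest before genotyping anyone.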